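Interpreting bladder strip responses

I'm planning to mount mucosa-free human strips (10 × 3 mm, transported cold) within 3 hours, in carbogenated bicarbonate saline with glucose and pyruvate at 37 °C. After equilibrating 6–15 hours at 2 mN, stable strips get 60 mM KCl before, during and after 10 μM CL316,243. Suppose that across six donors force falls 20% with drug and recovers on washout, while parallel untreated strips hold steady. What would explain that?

We begin with what KCl does: it depolarises the muscle and opens calcium channels, largely bypassing nerves. With the mucosa removed, a fall in force points towards the muscle itself.

Could strips simply be fading after such a long equilibration? We would need a 20% decline confined to treated strips that then reverses on washout. The recovery and steady controls dispose of that.

Could 10 μM be acting through another receptor? CL316,243 is a β3 agonist, and that dose would be enormous for rodent tissue. At human β3 receptors, however, it is a much weaker, partial agonist, so micromolar dosing is reasonable, and it has very little β1 or β2 activity. High potassium also blunts relaxation through potassium channels, while leaving cAMP able to reduce calcium sensitivity. A modest effect therefore fits.

Our best explanation is real, reversible relaxation of detrusor muscle by the drug, most likely through β3 adrenoceptors. To establish the receptor assignment, we would check that a human β3 antagonist such as L-748,337 blocks the fall.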